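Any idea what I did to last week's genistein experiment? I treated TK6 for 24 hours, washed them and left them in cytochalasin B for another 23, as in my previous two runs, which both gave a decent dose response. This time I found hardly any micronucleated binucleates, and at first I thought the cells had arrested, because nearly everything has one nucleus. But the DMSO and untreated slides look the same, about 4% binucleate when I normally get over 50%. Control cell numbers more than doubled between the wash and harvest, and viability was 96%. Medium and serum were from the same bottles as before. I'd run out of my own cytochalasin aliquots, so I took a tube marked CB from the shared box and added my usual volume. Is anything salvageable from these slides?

Your cells almost certainly didn't get enough active cytochalasin B. The controls more than doubled and stayed mononucleate, so they divided without a cytokinesis block. The slides may well be usable, because any micronuclei will now be in mononucleate cells.

Ask the tube's owner what it holds, which should quickly separate these possibilities:

1. It was a weaker stock or working dilution, so your usual volume underdosed the cells. Recalculate for your normal final concentration, typically 3 to 6 µg/mL.

2. It was something else, since CB could also mean carbenicillin, for example. Make your own stock in DMSO and label it with the name, concentration and date.

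3. It had deteriorated. Replace it, and keep single-use aliquots in the dark at minus 20 °C.

If nobody knows, discard it, or compare it with fresh stock on untreated cells for 23 hours. Fresh stock should restore your usual 50% binucleates, which is worth confirming before using more genistein.

To salvage the experiment, treat it as an assay without cytochalasin B, a format OECD TG 487 accepts:

1. Code the slides and score at least 2,000 mononucleate cells per concentration, split between replicates. Try the vehicle, a previously active dose and any positive control first, to see whether the rest deserve your time.

2. Calculate cytotoxicity as relative population doubling or relative increase in cell count, provided you have starting and final counts for treated cultures too. CBPI is meaningless here.

3. Compare only with this run's vehicle control, and don't pool the frequencies with your earlier binucleate data. Expect lower values per cell, since each division produced two separate daughters and further divisions dilute the micronuclei.

A dose response would be useful supporting evidence, but a flat result wouldn't overturn your two good runs. With an unidentified reagent and a different endpoint, I'd still repeat the experiment for your third replicate.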